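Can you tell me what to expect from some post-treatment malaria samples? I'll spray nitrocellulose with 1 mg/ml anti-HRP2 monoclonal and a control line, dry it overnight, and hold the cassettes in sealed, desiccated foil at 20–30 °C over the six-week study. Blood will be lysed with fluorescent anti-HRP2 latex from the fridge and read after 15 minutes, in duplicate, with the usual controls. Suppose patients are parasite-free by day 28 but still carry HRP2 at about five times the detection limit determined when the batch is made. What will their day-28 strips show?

I start from what makes the line fluoresce: HRP2 bridging the latex and the capture antibody. That needs no living parasite. After treatment, much of the lingering antigen sits in once-infected red cells, and lysis releases it. With no HRP2, I would expect only a control line and background, barring an occasional interfering antibody.

My main question is whether the reagents could age enough to hide the signal, since the detection limit was measured on a fresh batch. With a roughly linear response, they would have to lose about 80% of their specific signal to bring these samples down to that limit. Dried antibody in desiccated foil at 20–30 °C and properly buffered, refrigerated latex are unlikely to deteriorate that much in six weeks. Excess antigen can also suppress a line, but only at concentrations orders of magnitude higher.

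So I expect positive day-28 strips, with a valid control line and a modest test signal clearly above the cutoff in both duplicates. They will be correctly detecting residual HRP2, which does not by itself indicate treatment failure or reinfection. Judging either would take microscopy or PCR.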